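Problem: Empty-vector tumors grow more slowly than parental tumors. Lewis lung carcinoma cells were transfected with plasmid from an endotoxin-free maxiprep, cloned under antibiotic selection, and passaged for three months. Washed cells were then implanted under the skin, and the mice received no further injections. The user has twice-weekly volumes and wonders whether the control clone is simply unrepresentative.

Response: Check clonal variation first. Contamination from a plasmid preparation becomes a suspect when bacterial DNA preparations are repeatedly injected at a tumor, where even material that passes endotoxin testing can delay growth and warrants Triton X-114 extraction. Here, months of passaging have diluted away anything carried in with the transfection, and the animals received only cells. Repurifying the maxiprep would therefore change nothing. Compare doubling times in culture, implant several independent clones or a pooled line, and consider whether the mice are responding to the selection marker.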